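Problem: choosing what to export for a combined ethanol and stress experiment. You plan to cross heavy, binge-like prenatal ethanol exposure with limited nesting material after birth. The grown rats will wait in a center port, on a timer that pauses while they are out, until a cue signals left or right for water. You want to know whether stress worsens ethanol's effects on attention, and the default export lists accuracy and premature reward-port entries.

Export the center-port timestamps and count pre-cue exits followed by a return without a reward-port entry. Heavily exposed rats make more of these, most visibly on long waits, with no clear rise in premature entries, so the default export can hide ethanol's effect. Call them hold breaks, as their link to impulsivity has not been shown.

Calculate breaks and entries per trial, excluding correction trials and treating outliers alike. Make both main outcomes, and test ethanol, stress and their interaction on each, allowing for litter.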